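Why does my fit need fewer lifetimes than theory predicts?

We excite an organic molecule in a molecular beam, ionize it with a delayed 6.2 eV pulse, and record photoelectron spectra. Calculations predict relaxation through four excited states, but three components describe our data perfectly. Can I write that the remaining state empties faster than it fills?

Best answer: Not yet, because it could be slow but invisible. Ionization usually removes the excited electron and leaves the hole in place, so a deep hole leads to a high cation state, possibly beyond your probe's reach.

Identify that cation state for every excited state, especially triplets lacking a low-lying singlet counterpart. At the excited state's geometry, estimate the electron energy as 6.2 eV − [E(cation) − E(excited state)]. Negative or marginal values suggest a blind spot without proving one. Test those states with an extreme-ultraviolet probe or transient absorption, since finer delay steps cannot reveal them.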